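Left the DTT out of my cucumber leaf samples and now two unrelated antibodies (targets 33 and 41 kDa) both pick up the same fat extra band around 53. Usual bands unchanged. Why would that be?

It's most likely the Rubisco large subunit, which runs at about 53 kDa, is abundant enough to bind antibodies nonspecifically, and can give more of this background when reductant is left out. Two different targets would be unlikely to form adducts of the same size, especially with their usual bands undiminished. Why omitting DTT reveals it is uncertain, and it may not happen with every antibody.

1. Lay the blot image over its Ponceau stain, or stain the membrane now. An exact match in position and shape with the big Rubisco band is good evidence.
2. Run the same extract with and without fresh DTT, at 50 to 100 mM, heating as usual. Leave an empty lane or two between them, since reductant diffuses. If the band disappears with DTT, the omission was responsible, but that doesn't show it contains either target, since background can disappear too.
3. Probe a duplicate unreduced strip with secondary alone, since that's probably a reagent both blots share. If the band appears, dilute or change the secondary. If it needs primary, dilute that, load less and wash longer.

You can rescue the remaining samples by adding DTT and reheating, and there's no reason to read this as a new complex. If you ever need nonreducing conditions, cut the membrane just below the Rubisco band before probing, provided you only need the monomers, or deplete Rubisco by PEG fractionation after checking that your targets stay in the supernatant.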